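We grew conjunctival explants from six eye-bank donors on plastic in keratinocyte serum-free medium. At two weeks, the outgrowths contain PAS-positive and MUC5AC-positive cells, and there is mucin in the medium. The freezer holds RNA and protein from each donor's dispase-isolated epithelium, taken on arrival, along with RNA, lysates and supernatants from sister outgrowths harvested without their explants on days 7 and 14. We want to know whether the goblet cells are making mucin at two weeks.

Start with where the signal comes from. A goblet cell transcribes MUC5AC, builds the protein, stores it and releases it. Over any interval:

Final store = initial store + synthesis − secretion − degradation.

Staining reports the store, and the medium reports secretion. Because goblet cells arrive loaded, both can stay positive with synthesis at zero. In these conditions, expect the transcript to fall by orders of magnitude in about a week while stained cells remain. Each measurement follows from that balance.

1. Synthesis requires message, so run MUC5AC RT-qPCR first. Calculate ΔCq as target Cq minus the mean Cq of stable references, such as CYC1, ATP5B, RPL13A and TOP1.

2. Much of the loss comes early, so the baseline must be the same donor's fresh cells. With efficiencies near 100%, each extra cycle means half the template, giving retained expression = 2^−(ΔCq of culture − ΔCq of day 0). A negative counts only if the references and day-0 target amplify.

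3. Antibodies can recognize fragments, so check size. Blot reduced lysates from a 3–8% Tris-acetate gel and quantify the MUC5AC smear around 500 kDa and above per microgram loaded. Bands at 100–200 kDa can outlast it.

4. An unreplenished store runs down, so compare days 7 and 14 by UEA-1 lectin assay of lysate and supernatant. Use equal collection intervals and divide by total cell protein. Follow each separately, since their ratio can look good while both fall. The lectin also binds other glycoproteins.

Conclude that production continues only if mRNA remains quantifiable, the smear stays clear, and all four measures hold up through the second week, with day 0 showing how much was already lost. Staining without transcript fails.

The evidence is limited and cutoffs are unvalidated, so derive tolerable declines from sister wells and minimum levels from pilot donors. Bulk losses could reflect either goblet cell shutdown or overgrowth by other cells.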